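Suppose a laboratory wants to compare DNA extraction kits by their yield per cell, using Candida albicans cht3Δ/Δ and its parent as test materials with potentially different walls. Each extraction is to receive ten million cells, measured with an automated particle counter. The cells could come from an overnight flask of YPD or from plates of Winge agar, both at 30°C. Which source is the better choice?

Start with what the counter records. Let a sample contain P particles, of which a fraction fₖ contain k cell bodies. The mean number of cells per particle is

m = Σ k fₖ,

and the number of cells is N = mP. The counter reports only P.

If an extraction recovers a mass D of DNA, the true yield per cell is D/(mP). The apparent yield, D/P, is m times that. Between strains, the apparent ratio is therefore the true ratio multiplied by m(mutant)/m(parent).

These factors do not cancel in YPD broth. Without Cht3, mothers and daughters stay attached, at 30°C as well as 37°C. If the mutant had three times the parent's cells per particle, equal extraction would look like a threefold advantage. On Winge agar at 30°C it shows no evident separation defect, probably owing to the growth conditions as a whole. The plates are thus the better starting choice, and the algebra tells us what to verify.

1. Estimate m for each strain as currently grown by dividing total cell bodies by particles, over a few hundred particles under the microscope.
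2. If the mutant clusters, grow both strains for 24 hours at 30°C on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, all w/v).
3. Restreak onto fresh plates for 14 hours, then collect, wash and resuspend in PBS. Add no broth subculture, and do not substitute liquid Winge, which is used to induce filaments.
4. Grow both strains in YPD broth at 30°C alongside, wash everything identically and score blind. The broth-grown mutant should cluster; if it does not, check the strain and your scoring.
5. Compare the plate suspensions, since a mild defect could remain.

If their m values match, use them for the extractions. If the mutant's is higher, calculate N = mP for each strain and report D/N, stating that the inputs differed in clustering.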